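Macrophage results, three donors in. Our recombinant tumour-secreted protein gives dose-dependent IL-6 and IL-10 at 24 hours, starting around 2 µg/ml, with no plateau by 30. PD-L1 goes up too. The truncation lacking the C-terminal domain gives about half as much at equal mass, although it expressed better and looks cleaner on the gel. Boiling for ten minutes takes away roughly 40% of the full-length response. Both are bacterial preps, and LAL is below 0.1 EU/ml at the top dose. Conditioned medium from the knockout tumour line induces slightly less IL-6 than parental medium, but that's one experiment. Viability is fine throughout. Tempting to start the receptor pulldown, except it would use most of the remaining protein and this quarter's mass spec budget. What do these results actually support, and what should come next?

The results show that these preps activate macrophages, but not yet that the protein does, so I'd hold the pulldown. Bacterial lipoprotein acting through TLR2 is the leading alternative: LAL misses it, and it fits the IL-6, IL-10, PD-L1 and 60% of activity surviving boiling.

Boiling isn't decisive either way. The cleaner truncation may simply carry less contaminant, and one small knockout difference adds little.

I'd spend a little protein on these, in order:

- Test both preps on TLR2 and TLR4 reporters, and on macrophages with anti-TLR2 or about 1 µM TAK-242, using Pam3CSK4 and LPS as controls. Choose CD14-rich reporters, ideally monocytic, since others may detect Pam3CSK4 well yet respond weakly to contaminants in a prep. Check LAL spike recovery too.
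- Immunodeplete the protein alongside an isotype control, confirming removal by blot. Activity left behind indicates contamination, as does an active empty-vector mock prep.
- Digest with proteinase K. Survival argues strongly for contamination, although loss doesn't exclude it.

Meanwhile, make both constructs in HEK293 cells and compare them at equal molarity. Repeat the conditioned medium experiment three times, normalised to cell number and including a rescue line. Measure the secreted concentration too, since ng/ml levels would make a 2 µg/ml threshold hard to interpret.

Commit to mass spec if mammalian protein is active and depletion removes that activity. Otherwise, pursue the knockout phenotype if it repeats.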